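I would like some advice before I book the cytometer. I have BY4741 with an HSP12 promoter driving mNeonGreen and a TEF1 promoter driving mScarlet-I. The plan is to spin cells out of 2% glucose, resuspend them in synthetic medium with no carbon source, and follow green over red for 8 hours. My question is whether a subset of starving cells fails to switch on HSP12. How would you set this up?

Rebuild the HSP12 reporter with mScarlet-I first. After this shift, mNeonGreen becomes faint and variable even under a constitutive promoter, whereas mScarlet-I holds up. Your present strain could show apparent non-responders whose promoter is behaving normally. About a fifth of the cells also acidify strongly, which may quench the green, although protein damage or degradation could explain it too. Don't keep green as the reference, since that puts the fault in the denominator.

Confirm that the new reporter responds to a known stimulus, such as mild heat shock in glucose. For each single cell, calculate red fluorescence height divided by forward-scatter height (FSC-H). Scatter measures size, which tracks constitutive expression. People do use this readout, but its accuracy has not been tested against the two-colour ratio.

Also shift three cultures expressing both proteins from matching constitutive promoters, with identically washed glucose controls, and sample beforehand and at 4 and 8 hours. If red loses its relationship with size, neither readout is usable. Provided it keeps that relationship, look for your non-responders in the red/FSC-H distribution.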